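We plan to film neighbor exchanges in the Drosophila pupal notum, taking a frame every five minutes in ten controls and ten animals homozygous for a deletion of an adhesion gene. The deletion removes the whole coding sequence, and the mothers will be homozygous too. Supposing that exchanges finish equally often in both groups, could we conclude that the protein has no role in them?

Leftover protein is the usual objection, but with no coding sequence in mother or offspring, there can be none. My concern is that every cell receives the same change. Where neighboring junctions compete, their relative strength may decide which survives, and a tissue-wide loss can preserve that ranking. This probably explains why some adhesion mutants in the retina disturb intercalation only in mosaics. For the notum it is just a suspicion, but you could be dismissing a real regulator.

You could write that exchange finishes normally when all cells lack the protein, and that a role depending on differences between neighbors is untested. To go further, film small, marked FLP/FRT clones of the same deletion. Sort events by whether the mutant cells are separating, meeting or bordering the quartet, keeping one mutant partner distinct from two. Compare each class with wild-type quartets in the same notum and with the homozygotes. Make the stronger negative claim only if all classes are well sampled and normal.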